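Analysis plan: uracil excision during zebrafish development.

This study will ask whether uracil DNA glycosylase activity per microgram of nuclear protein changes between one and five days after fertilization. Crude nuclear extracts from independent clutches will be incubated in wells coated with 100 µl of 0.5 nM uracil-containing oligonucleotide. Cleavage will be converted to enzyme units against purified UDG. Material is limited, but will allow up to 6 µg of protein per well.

No stage will be scored as low in activity until its extract has been tested with competitor DNA. In this format, active HepG2 nuclear extract gives little cleavage without competitor, and increasing the load beyond about 0.5 µg reduces it. Purified standards are unaffected, so calibration cannot expose the fault. Our own view is that other nuclear proteins settle on the scarce substrate and hide the uracil. Zebrafish extracts may or may not do the same, and a block that varied with age could pass for developmental regulation.

1. We will prepare a pooled extract for each stage and test 0.2, 0.5, 1.5, 3 and 6 µg per well, with and without 1 µg/ml herring sperm DNA present from the start. Both conditions for a given pool will share a plate.
2. Each plate will carry purified UDG standards, enzyme-free blanks and lesion-free substrate controls in both buffers.
3. Lesion-specific cleavage will be calculated as the fraction of uracil substrate cleaved minus the fraction of lesion-free substrate cleaved, at the same load and in the same buffer.
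4. If competitor increases this value at any stage and leaves the standards unchanged, it will go into every well of the study. We will not rely on dilution in its place, since an affected extract can be hard to measure even at small loads.
5. If competitor makes no difference and activity rises in proportion to protein, plain buffer will be acceptable.
6. We will identify the proportional range from these titrations, without borrowing limits from human cells.
7. Individual extracts will then be assayed in replicate, converted to units per microgram and compared across stages, with the clutch as the biological replicate.

The main comparison will use one buffer and one protein load, chosen to lie within the proportional range for every stage.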